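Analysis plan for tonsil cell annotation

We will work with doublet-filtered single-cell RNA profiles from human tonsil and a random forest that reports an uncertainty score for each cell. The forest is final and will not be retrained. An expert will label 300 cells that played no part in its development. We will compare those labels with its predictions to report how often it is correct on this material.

Cells will be sampled at random. Had these labels been intended for training, we would have used a marker-based start followed by the most uncertain cells, avoiding the 75th-percentile cutoff that trains worse models than random selection. Because the forest is fixed, our choice cannot affect its training. These cells form a test set, which selection by uncertainty would bias.

We will therefore draw 300 eligible cells with equal probability, have them labeled with the predictions hidden, and report the fraction correctly classified with a 95% confidence interval.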